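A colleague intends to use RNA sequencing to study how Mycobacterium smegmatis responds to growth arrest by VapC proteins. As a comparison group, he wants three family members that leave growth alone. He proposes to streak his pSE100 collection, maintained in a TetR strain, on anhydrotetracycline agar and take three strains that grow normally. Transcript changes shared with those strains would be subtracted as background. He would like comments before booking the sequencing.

Choose the comparison genes only after transforming the whole collection into M. smegmatis without TetR. Growth on inducer would qualify Rv3320c as a control, although that gene costs repressor-free cells at least 99.9% of their transformants. With such a gene in the baseline, he risks subtracting part of the very response he wants to study.

He should use equal amounts of each construct and empty pSE100, then take the ratio of their colonies per microgram. A fall of a thousandfold or more marks an inhibitor, whereas about tenfold can occur with other inserts. The same preparations should also go into TetR cells on inducer-free plates, which verifies the DNA and provides fresh colonies for induction.

A hit in either assay disqualifies a candidate. The rest are negative at the expression achieved, which might be very low. For the finalists, he should therefore sequence the promoter and insert from transformants and compare tagged protein with a known inhibitor by Western blot. He should then book the run with three intact, expressed double negatives.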